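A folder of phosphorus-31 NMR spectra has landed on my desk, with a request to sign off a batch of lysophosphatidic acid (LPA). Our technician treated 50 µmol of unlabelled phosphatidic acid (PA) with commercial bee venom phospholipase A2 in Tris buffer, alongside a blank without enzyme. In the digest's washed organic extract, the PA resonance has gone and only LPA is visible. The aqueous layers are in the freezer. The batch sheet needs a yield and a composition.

These spectra only show me molecules that still contain phosphorus. Venom phospholipase preparations can strip phosphate from some of the new LPA, leaving monoglyceride, which has no phosphorus signal. The phosphate itself would have been washed out before acquisition. A contaminating phosphatase is the likely but unproven cause, and I have no typical figure to lean on.

I will thaw both aqueous layers, remove residual LPA with butanol and assay inorganic phosphate. The fraction lost is f = (µmol in digest − µmol in blank) / 50. Provided everything passed through LPA, the reaction left 50(1 − f) µmol of LPA and 50f µmol of monoglyceride, plus 50 µmol of fatty acid.

For composition, I want a primuline-stained plate run in hexane/diethyl ether/acetic acid, 60:40:1, with monoglyceride, diglyceride and fatty acid references. For recovered yield, I will assay phosphorus in the LPA itself.

Only if both side products are negligible will I write "LPA plus fatty acid". Otherwise, the batch goes through preparative TLC and another stain before I sign.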